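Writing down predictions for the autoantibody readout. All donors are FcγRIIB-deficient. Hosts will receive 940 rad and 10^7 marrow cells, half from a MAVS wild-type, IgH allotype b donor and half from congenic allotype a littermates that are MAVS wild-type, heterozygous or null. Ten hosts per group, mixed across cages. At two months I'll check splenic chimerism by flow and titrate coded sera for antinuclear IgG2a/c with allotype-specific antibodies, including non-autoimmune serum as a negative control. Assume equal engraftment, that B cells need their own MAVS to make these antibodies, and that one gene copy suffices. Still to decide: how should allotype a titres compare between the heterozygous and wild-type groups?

Allotype a titres should be about the same in the heterozygous and wild-type groups, within mouse-to-mouse scatter. Allotype a antibody reports on B cells from the test donor, and if one MAVS copy suffices, heterozygous cells will respond like wild-type cells. Equal engraftment gives both groups similar numbers of those cells, and all lack FcγRIIB.

Could the wild-type allotype b cells mask a defect by supplying help? They cannot under these assumptions, because each B cell needs its own MAVS, and their IgG2c is measured separately. Only the null group should show allotype a titres falling towards the negative control, while allotype b autoantibodies should persist in all three groups.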